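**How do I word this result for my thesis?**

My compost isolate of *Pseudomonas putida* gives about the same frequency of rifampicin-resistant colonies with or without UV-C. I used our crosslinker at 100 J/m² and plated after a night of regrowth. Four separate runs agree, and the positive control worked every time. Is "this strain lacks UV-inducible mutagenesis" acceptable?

**Best answer**

For now, write "inconclusive; lower doses not tested". Pseudomonads can appear unresponsive at your setting yet respond strongly to gentler exposure, probably because more potential mutants survive. Four matching runs share the same weakness, and the control does not tell you how well your isolate survived.

To settle it, give aliquots of independent mid-log cultures 0, 2, 5, 10, 20 or 100 J/m² at a fixed density and depth in one medium. Run controls with and without Pol V alongside. Count survivors immediately, before growth replaces the dead cells. After a night in darkness, measure the resistant fraction of viable cells. Report each dose's median fraction relative to the zero-dose median, with survival and a rank-based test adjusted for multiple comparisons.

No optimum has been established, and the evidence is limited, so move below 2 J/m² if that dose gives the most induction or still kills heavily. If the series stays flat even where survival is good, write "not detected". Your current data say nothing about which polymerases the strain carries.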